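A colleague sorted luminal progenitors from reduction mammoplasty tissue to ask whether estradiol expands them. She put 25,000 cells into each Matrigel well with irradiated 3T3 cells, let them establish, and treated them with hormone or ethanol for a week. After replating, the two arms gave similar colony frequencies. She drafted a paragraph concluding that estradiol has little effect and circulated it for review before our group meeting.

Colony frequency reflects every stimulus in the gel, and irradiated fibroblasts alone can almost double it. Her ethanol baseline may therefore conceal a response that would be around twofold without feeders. Densely seeded progenitors can maintain themselves for two weeks, so I recommend repeating the experiment this way.

1. Assay the sorted input for colony frequency, meaning colonies divided by epithelial cells plated.
2. Set 50 µL of growth factor-reduced, phenol red-free Matrigel per well of a 96-well plate. Add 50,000 progenitors and no fibroblasts.
3. Grow them for seven days in phenol red-free SF7 containing 100 µg/mL bovine pituitary extract.
4. Omit the extract for the next seven days. Give ethanol, 10 nM estradiol, estradiol with 500 nM fulvestrant, or fulvestrant alone. Feeding every two to three days is sensible, though untested.
5. Dissociate, count cells, check viability, and run identical colony assays on feeders.
6. Report frequency separately from absolute expansion, which is (final frequency × cells recovered) / (input frequency × cells seeded).

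Vehicle should stay near input, and a large rise suggests background stimulation. Fulvestrant should erase the hormone's gain. A drop below vehicle could reflect residual estrogen in the matrix or poor viability.

For signaling, she should give spare established gels 48 hours in phenol red-free medium with 5% charcoal-stripped serum, followed by 24 hours of estradiol or ethanol. She should measure PGR, GREB1, H19 and ESR1 together, and consider sampling on treatment day seven as well. PGR normally responds, but flat PGR and TFF1 are insufficient grounds for discarding cultures.

Support for this design is limited, findings elsewhere are mixed, and density may explain some of the feeder effect. She can check by repeating all arms with 200,000 feeders and the same 50,000 progenitors. If her cells were sorted without preculture, she should first test their survival alone.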